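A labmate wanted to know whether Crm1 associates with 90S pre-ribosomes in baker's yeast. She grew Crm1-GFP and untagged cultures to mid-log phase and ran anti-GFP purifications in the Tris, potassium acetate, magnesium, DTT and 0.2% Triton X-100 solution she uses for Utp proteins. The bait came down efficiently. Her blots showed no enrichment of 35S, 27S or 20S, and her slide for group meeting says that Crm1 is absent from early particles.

Replace the entire binding and wash buffer before making that claim. She should use 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, with protease inhibitors and a final 0.2% NP-40 Alternative. Under these conditions Crm1 should enrich 35S, 27S, 20S and 25S. It needs no GTP-locked Ran, and the EDTA does not block recovery.

Her choice was understandable, as it works for assembly factors. With Crm1, however, it can erase every pre-ribosome signal. Her own blots carry the warning: the known cargoes, pre-40S and pre-60S, are missing too, so the lack of nucleolar 35S proves nothing.

The repeat should go as follows.

1. Cool growing cells for five minutes in the presence of 0.1 mg/ml cycloheximide.
2. Disrupt them in 20 mM HEPES (pH 7.5), 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA, 1 mM DTT and 0.1 mg/ml cycloheximide, and spin out the debris.
3. To 250 µl holding 15 A260 units, add 500 µl of the phosphate buffer with RNase inhibitor, setting NP-40 to 0.2% in the mixture.
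4. Allow two hours at 4°C with 25 µl of anti-GFP beads, followed by four phosphate washes containing 0.2% NP-40.
5. Confirm the bait using one fifth, and prepare RNA from four fifths.

Alongside the untagged strain, she needs Pwp2 in the new buffer. It should collect 35S and 23S but not 20S, 27S or 25S. To corroborate 90S binding, she can purify Pwp2 from 80–90S sucrose gradient fractions and immunoblot for Crm1, using light fractions for comparison. Gradients still require magnesium, and coprecipitation in EDTA is no proof of intact particles.

The case for switching is qualitative and narrow, so she should try both recipes on a single divided extract. Preservation of Ran-GTP is only a guess at the mechanism, and a detergent swap alone may fail.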